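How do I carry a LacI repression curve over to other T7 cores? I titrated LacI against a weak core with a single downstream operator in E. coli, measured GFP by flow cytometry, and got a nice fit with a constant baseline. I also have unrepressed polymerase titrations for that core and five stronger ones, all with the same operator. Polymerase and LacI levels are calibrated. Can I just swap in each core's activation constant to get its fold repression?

Replace the constant baseline with background plus a leak proportional to drive, x = T/K_A, which is polymerase level over the core's activation constant. Fit G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, with R as LacI level and α, β and a freely fitted m from your polymerase titrations. Extra LacI cannot remove δx, so tenfold more drive gives roughly tenfold more leak, and your baseline would overstate repression for stronger cores. Take δ = (floor − β)/x from a plateau where LacI is still rising, preferably at strong drive. Then keep δ, K_R and n for that operator, swap K_A, and check your strongest core's floor.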